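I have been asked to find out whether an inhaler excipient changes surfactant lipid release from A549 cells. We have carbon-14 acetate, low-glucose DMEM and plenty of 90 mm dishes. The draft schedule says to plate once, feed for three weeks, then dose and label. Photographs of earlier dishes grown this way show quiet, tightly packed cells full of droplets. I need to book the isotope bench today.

I should book it for the first week. Secretion per unit protein peaks around day 7, whereas three weeks without splitting leaves cells metabolically run down, with perhaps a third dead or dying. Stalled growth, droplets and even strong surfactant protein A expression can accompany that decline, so the photographs cannot justify waiting.

I will seed 200,000 cells per dish with 10% serum and feed every two to four days. On day 5 they get serum-free medium with 0.5 µCi/mL labelled acetate, plus excipient or vehicle. On day 7 I will extract medium and cells. Secretion is medium lipid counts per millilitre, times medium volume, divided by cell protein. An unlabelled well per condition gets annexin V and propidium iodide, since membrane shed by dying cells could pass for secretion.

If phosphatidylglycerol becomes the priority, I will label from day 2 to day 4, because its synthesis dwindles to almost nothing by day 25. The exact peak rests on limited evidence, so any change of density calls for checking days 4, 7 and 10.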